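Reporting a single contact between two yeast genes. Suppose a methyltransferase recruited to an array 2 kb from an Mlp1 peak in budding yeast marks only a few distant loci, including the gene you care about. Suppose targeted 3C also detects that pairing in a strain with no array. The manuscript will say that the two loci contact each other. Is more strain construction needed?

1. Check whether the claim depends on partner numbers. Arrays within about 3 kb of a pore attachment detect far fewer distant contacts than those 6–9 kb away, despite similar local counts, which matters for broad surveys and comparisons of totals. Your claim concerns one detected pair.
2. Present the 3C result beside the methylation result, because it shows that the contact also occurs without the insertion.
3. Leave the array in place, since moving it would survey a different position, and report the contact.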